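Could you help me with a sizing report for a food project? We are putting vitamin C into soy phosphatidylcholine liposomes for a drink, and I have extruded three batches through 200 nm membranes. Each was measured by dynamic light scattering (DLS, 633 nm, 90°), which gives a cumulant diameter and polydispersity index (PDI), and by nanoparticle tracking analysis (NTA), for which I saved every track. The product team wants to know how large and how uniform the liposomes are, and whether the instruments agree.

Compare DLS with the NTA distribution in its original number weighting. This choice matters most for your verdict on uniformity.

Since DLS weights by intensity, you might multiply the NTA counts by the thin-shell factor d⁴[sin(qd/2)/(qd/2)]², with d the diameter and q the scattering vector. That typically leaves the relative variance about 40% below the PDI without reconciling the means. The probable cause is that, with your optics, the factor peaks near 225 nm and reaches zero near 350 nm, trimming both tails. A broad batch can then look uniform.

For each batch, work as follows.

1. Fit the tracks by iterative maximum likelihood, beginning with equal probability in every size bin. Stop once chi-squared between the observed and predicted histograms of mean squared displacement changes by under 1%. Sizing each track directly usually exaggerates the spread. A forced lognormal usually understates it, so use one only if its likelihood is comparable.
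2. Turn the fitted counts into fractions, pᵢ = Nᵢ/ΣNᵢ.
3. Compare the mean, m = Σpᵢdᵢ, with the cumulant diameter.
4. Compare the relative variance, RV = Σpᵢ(dᵢ − m)²/m², with the PDI.
5. Give the team the replicate results with their weightings labelled, and base the uniformity verdict on RV and PDI together.

RV should usually fall within 0.05 of the PDI, on either side. Expect the NTA mean to be similar or up to 20% smaller, or 25–40% smaller when PDI nears 0.3. Larger gaps call for monodisperse bead checks on both instruments and a search for aggregates.

These expectations rest on limited evidence from extruded phosphatidylcholine vesicles, and agreement does not prove the true width. If your drink ingredients change the nature of the particles, compare both weightings against DLS over several preparations before choosing.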